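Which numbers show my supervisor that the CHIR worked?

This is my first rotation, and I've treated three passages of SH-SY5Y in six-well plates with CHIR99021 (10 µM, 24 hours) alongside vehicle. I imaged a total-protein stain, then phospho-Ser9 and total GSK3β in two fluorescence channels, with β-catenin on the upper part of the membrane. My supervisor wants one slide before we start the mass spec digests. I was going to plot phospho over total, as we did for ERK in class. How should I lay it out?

**Best answer:** Lead with β-catenin, and give total GSK3β and phospho-Ser9 their own panels. For all three, plot treated band/stain divided by vehicle band/stain from the same passage.

Your proposed graph could mislead because these conditions can leave SH-SY5Y cells with less GSK3β protein. Imagine the phospho signal staying at 10 while the total drops from 100 to 50. Your bar doubles, yet there is no more phosphorylated protein. Show it only beside those two panels. CHIR occupies the ATP site and needs no help from Ser9, so that phosphorylation cannot settle your question.

Call a passage successful when the stain is comparable and β-catenin rises beyond the spread of vehicle replicates. Establish that boundary with several independent pilot treatments, preferably backed by a Wnt reporter, and make sure they clear it while vehicle comparisons don't.

Add a caption saying that dimmer GSK3β is acceptable, so nobody discards a passage for failing to match vehicle. How much it dims isn't well established, so see whether your own passages agree.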